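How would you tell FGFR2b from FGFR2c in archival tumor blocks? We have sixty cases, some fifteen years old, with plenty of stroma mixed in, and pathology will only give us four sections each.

I'd use BaseScope in situ hybridization with isoform-specific exon junction probes. The IIIb and IIIc exons are too short for standard RNAscope, and BaseScope tolerates fragmented RNA. It also shows which cells carry the signal, which matters because stromal IIIc can look like a tumor isoform switch in a bulk extract.

Ask for freshly cut 5 µm sections on charged slides, and use them this way:

1. Run a positive control probe such as PPIB first, since some older blocks will probably fail. Record those as unevaluable rather than negative.
2. Probe the second section for FGFR2b.
3. Probe the adjacent section for FGFR2c, so you can compare the same regions.
4. Use the last for the dapB negative control. If duplex BaseScope is available for your probes, putting both isoforms on one section frees a spare.

Borrow the diagnostic H&E slides or scans to mark tumor without spending a section. Before touching the cohort, confirm specificity on FFPE cell pellets expressing each isoform, and optimize retrieval and protease on spare tissue of similar age. Then pilot a few old and recent cases before having the rest cut, because RNA deteriorates faster in sections than in blocks.

Score dots per cell separately in tumor and stroma, aiming for a few hundred tumor cells across several regions. Expect sparse signal, and be cautious about exact ratios because probe efficiencies differ. Adjacent normal epithelium is often a useful internal IIIb control.

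If BaseScope is too expensive, use RT-qPCR on dissected tumor with junction-spanning amplicons of about 60 to 90 bases. Laser capture is best for intermixed stroma, and a stromal marker such as COL1A1 helps flag contamination. Decide before cutting, as you may need membrane slides. If you mainly need FGFR2b protein status, use a validated IIIb-specific antibody for immunohistochemistry, but I wouldn't rely on antibodies to call IIIc.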